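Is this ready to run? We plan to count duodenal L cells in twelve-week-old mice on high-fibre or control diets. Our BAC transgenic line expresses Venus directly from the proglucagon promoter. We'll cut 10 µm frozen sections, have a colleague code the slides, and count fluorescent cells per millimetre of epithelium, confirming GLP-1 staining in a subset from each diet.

Observer bias is the usual objection to manual counts, but your coded slides cover that.

You are letting one label define a cell type, which inflates counts whenever other lineages share it. That might remind readers of BAC proglucagon-Cre, which also marks hormone-negative mesenchymal cells in villus cores after birth. Mapping that line calls for GLP-1, vimentin and α-smooth muscle actin, with the lamina propria scored separately.

However, those cells stay fluorescent because recombination leaves a permanent, heritable mark, whether or not the promoter remains active. Your mice have no recombination step. Venus reports current promoter activity, and the direct reporter doesn't show that mesenchymal labelling.

So yes, go ahead. Count the fluorescent epithelial cells, confirm GLP-1 in your subset as planned, and compare diets using one value per mouse.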